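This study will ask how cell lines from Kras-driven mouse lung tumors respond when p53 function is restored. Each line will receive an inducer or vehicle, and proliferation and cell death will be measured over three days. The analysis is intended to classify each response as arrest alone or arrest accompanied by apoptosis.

Death will be measured in Matrigel as well as on plastic. Such lines slow in both, but apoptosis at 72 hours can be detectable only in the gel. Whether the gel enables death or retains cells otherwise washed away is unsettled.

Because findings vary among laboratories, we will check our lines at 24, 48 and 72 hours, scoring cleaved caspase-3 against vehicle in gels, washed monolayers, and monolayers plus all floating cells. We will assign "arrest alone" only if p53 is active, the stain works, and apoptosis rises in none of these.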